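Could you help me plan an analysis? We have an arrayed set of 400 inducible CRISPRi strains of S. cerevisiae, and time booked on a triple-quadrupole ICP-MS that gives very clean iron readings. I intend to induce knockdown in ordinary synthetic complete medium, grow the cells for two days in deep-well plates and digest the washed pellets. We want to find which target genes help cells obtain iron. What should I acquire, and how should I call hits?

Most people would begin by ranking strains on iron, then look for compensating increases in cobalt, manganese or zinc. However clean the readings, both searches can miss real defects. In sufficient medium, losing high-affinity iron uptake can leave those four and copper statistically unchanged, while molybdenum rises by a fifth to about double. Support for that profile is limited to one screen in synthetic medium, and other groups see reduced Fe or Cu, so plan for both outcomes.

1. Confirm that your medium has enough molybdate to quantify Mo in pellets. Pilot FET3, FTR1 and CTR1 deletions and iron-limited wild type with your inducer, harvest time and washes. Rely on Mo only if it rises, and inspect their Fe and Cu too.

2. Acquire Mo, Fe, Cu, K, Mn, Mg, P, S and Zn, plus Co and Cd if supplied. Grow four cultures per strain, since single cultures may cost you half the hits. Put non-targeting controls on every plate.

3. Correct for biomass and plate, then calculate Z = (strain value − reference median) / robust standard deviation.

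4. Take every strain with Mo above about 3.5, Fe below −3.5 or Cu below −3.5. Tune the cutoffs by control recovery and false discovery rate.

5. Treat high Mo, alone or with low Fe or Cu, as a possible fault in iron uptake, iron handling or the copper supply that uptake needs. Your main alternative is mitochondrial dysfunction, suggested by low K and Mn. Low Mg, P and Co point toward the vacuolar ATPase.

6. Before considering molybdate or sulfate transport, test chelator sensitivity, iron-regulon induction, and whether extra iron or copper normalizes growth and Mo. Plate on glycerol with and without those supplements, and record spent-medium pH, since acidification might contribute to the signal.

The result is a candidate list. Some mitochondrial and general transcription defects raise Mo alone, and many iron-related genes will leave it untouched.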